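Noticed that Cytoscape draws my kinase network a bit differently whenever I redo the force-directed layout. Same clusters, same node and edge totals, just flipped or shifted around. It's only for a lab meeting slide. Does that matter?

No, that's normal. Force-directed layouts typically start from random positions, so each run settles into a slightly different picture of the same network. Pick one you like, save the session to keep the positions, and export it as PDF or SVG for a sharp slide. If you want to show several conditions, recolour that same view without redoing the layout so that people can compare them easily.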